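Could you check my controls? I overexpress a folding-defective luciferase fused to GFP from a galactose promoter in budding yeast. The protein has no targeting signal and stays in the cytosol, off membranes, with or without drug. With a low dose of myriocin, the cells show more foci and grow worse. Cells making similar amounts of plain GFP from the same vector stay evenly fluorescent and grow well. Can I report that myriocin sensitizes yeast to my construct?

When sphingolipid synthesis is disrupted, yeast can mishandle abundant proteins bound for the plasma membrane. Even harmless GFP can form puncta and impair growth if it carries a membrane anchor, while soluble GFP shows nothing. A membrane binder such as α-synuclein therefore needs comparing with anchored GFP.

Your luciferase, however, stays off membranes in both conditions. It needs no membrane delivery, and plain GFP is already an inert control in the right compartment. Go ahead with the comparison you have.

Score the fraction of cells with foci after about six hours of induction, using independent transformants. Assess growth separately after about three days, since foci need not mean toxicity. For each construct, divide growth with myriocin by growth with vehicle, keeping to a dose that the GFP cells tolerate well.

If the luciferase ratio is reproducibly lower, report that myriocin sensitizes cells to this construct relative to GFP. An anchored version would test a destination your protein never visits, so you need not build one.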